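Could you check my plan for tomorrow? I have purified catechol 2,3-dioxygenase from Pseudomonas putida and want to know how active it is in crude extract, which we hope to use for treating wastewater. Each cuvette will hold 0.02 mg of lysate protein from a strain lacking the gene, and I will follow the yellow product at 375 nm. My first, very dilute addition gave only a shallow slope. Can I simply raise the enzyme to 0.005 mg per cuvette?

Yes, raise the dose until the initial slope is easy to measure. Extra oxygenase can lower the rate when a multicomponent enzyme depends on lysate for scarce partner proteins, probably because the surplus ties them up. Catechol 2,3-dioxygenase works alone, without a reductase, ferredoxin or coupling protein, so that concern does not apply. Subtract the slope for lysate alone, convert to product formed per minute, and divide by the enzyme mass. As usual, confirm that half the enzyme gives half the net rate, and dilute if the trace bends too quickly.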